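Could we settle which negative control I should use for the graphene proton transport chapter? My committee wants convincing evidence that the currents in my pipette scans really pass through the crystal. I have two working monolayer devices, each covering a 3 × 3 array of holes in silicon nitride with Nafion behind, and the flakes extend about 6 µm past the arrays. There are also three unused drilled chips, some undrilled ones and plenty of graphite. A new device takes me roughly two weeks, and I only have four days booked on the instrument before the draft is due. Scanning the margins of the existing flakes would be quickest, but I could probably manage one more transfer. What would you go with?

I'd use the transfer to put few-layer graphite over a drilled chip, with identical Nafion backing. It should block protons while retaining the leakage routes your committee will worry about. Margins and undrilled chips have nitride underneath, so silence there proves less.

1. Start now with a crack-free flake, roughly five to ten layers thick, covering the array generously.
2. Spend two days scanning monolayer, control, then monolayer again, ideally with one pipette. Confirm the control's Nafion is connected by puncturing one membrane afterwards.
3. Use day three for the second monolayer and the margins, keeping day four spare.

If the transfer fails, use distant margins that look flat by AFM, since a wrinkle connected to a hole might carry real current over the nitride. Neither control excludes monolayer pinholes, so add Raman maps and a comparison with bare Nafion currents.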